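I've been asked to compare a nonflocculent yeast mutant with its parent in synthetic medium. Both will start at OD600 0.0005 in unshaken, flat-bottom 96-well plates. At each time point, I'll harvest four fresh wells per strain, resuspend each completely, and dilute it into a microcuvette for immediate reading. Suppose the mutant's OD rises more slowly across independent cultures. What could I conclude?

So few founders, left undisturbed, will grow in separate spots, and that gives me pause. Measuring one part of a patchy surface reports partly on where the patches happen to be. If I read these wells in place, microcolonies inside or outside the beam would make identical cultures disagree, and I might take that for a strain difference.

But the cells would have to keep their positions during the measurement. Mine will be a uniform suspension in a cuvette, with no trace of where they grew.

I could conclude that the mutant gains turbidity more slowly under these static conditions. I'll keep the inoculum and compare the curves against their replicate variation as usual.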